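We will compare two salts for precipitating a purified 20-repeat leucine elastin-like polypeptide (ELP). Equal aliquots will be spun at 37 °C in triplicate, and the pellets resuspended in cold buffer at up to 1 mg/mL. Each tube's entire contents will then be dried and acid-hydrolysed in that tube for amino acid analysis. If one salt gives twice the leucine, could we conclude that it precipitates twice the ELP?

This resembles assays in which a cleanup quietly removes some of the target. Clearing a detergent-free worm homogenate, for example, pellets membrane-bound protein and makes it seem scarce. Short leucine ELPs can similarly stay aggregated on chilling and vanish in a cold spin, which is why brief warming and sonication on ice are advised. The evidence is mixed, so anyone using that spin should check their pellet.

Such a bias needs something to be left behind after resuspension, and here nothing is. The whole sample is hydrolysed where it sits, and aggregated chains release leucine just as dissolved ones do. A reproducible doubling would support your conclusion. Proceed with ordinary resuspension and the analysis as written.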